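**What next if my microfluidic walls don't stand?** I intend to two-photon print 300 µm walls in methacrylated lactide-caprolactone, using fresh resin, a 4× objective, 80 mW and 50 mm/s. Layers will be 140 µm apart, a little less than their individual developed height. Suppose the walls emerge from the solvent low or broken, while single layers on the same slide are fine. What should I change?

**Best answer:** Most people would suspect underexposure, but your surviving single layers would show that the dose is enough to make lasting polymer. What they cannot test is the connection between pieces. Two shapes may intersect only at their poorly hardened fringes, and that is probably why a wash can distort or divide them.

Your walls depend on such connections, so turning up the laser would just waste slides. In this system it adds height without making stacks sound, and a slower scan is unlikely to help, since the spacing limit is the same at 50 mm/s as at 200.

Reduce the spacing first, since the usable value is around a fifth of the single-layer estimate. Print 300 µm test blocks at every 10 µm from 10 to 100 µm, develop them as you would the walls, and inspect their profiles. Pick the widest spacing that consistently gives whole blocks of about the right height. Expect roughly 30 µm, where 80 mW with lines 2 µm apart lets you speed up to 150 mm/s.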